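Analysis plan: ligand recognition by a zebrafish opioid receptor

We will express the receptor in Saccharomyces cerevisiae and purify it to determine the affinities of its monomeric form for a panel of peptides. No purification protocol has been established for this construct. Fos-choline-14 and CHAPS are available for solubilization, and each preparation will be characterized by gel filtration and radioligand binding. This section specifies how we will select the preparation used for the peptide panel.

Monomeric state and binding activity are separate properties, and a detergent can deliver one without the other. Human MT1 expressed in Pichia forms nonbinding monomers in Fos-choline-14, possibly through loss of essential lipids. Supplementing with 0.1% CHAPS produces monomers that bind, but generous supplementation produces oligomers or aggregates. We will therefore rely on neither peak shape nor total binding alone.

Low CHAPS will be our lead condition, with two comparators to establish whether it suits a fish receptor in a different yeast. A single membrane batch will supply three pilot extractions, all containing 0.25% Fos-choline-14, followed by chromatography in 0.1% Fos-choline-14. CHAPS will be held at 0.1% throughout in the lead condition, omitted in the second, and set at 1% for extraction and 0.5% for chromatography in the third. Every buffer will contain cholesteryl hemisuccinate at 10% of the detergent mass.

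The primary outcome will be specific binding sites recovered in the monomer fractions per milligram of starting membrane protein. If none are recovered, we will screen further detergents. Otherwise, the highest-ranking condition will supply the peptide panel.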